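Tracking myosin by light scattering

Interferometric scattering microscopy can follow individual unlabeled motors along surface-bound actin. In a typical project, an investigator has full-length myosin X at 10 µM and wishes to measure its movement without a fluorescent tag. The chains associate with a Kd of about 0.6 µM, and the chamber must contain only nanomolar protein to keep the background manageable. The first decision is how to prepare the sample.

Align the instrument first, then dilute the concentrated native motor and introduce it without delay. Never reuse a dilution. Most chains are paired in the stock, and pairs can outlast the drop in concentration, so the equilibrium prediction of roughly 2% may greatly understate what enters the chamber. Neither an assumed dissociation rate nor autoinhibition justifies expecting no movement. A small active population suffices, without cargo or engineered dimerization.

Because the dimer lifetime is not established, determine the useful recording period by counting runs at successive times after mixing.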